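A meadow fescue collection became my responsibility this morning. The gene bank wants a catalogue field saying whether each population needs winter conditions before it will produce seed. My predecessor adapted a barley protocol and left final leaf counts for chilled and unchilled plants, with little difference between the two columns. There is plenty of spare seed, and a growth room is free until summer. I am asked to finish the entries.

Before I type "no requirement", I should ask whether leaf number tracks flowering in this grass. It does in barley. In timothy it often stays level even when cold is essential for heading. I cannot assume fescue follows either pattern, so the entries stay undetermined until I have checked counts against heads.

I will borrow the timothy conditions as a starting point, knowing that they rest on limited greenhouse evidence and may need adjusting. Vegetative plants get 0, 2, 10, 12 or 15 weeks of short days at 4–6 °C, timed to reach 15–20 °C and 16 h days together. For about 100 days I will log leaves, heading dates and failures to head on the same individuals. I will also sort main and side tillers into vegetative, elongating and generative, opening any uncertain tips.

If cold improves heading while the counts stay put, leaf number is unfit for this catalogue. If nothing heads, I will try longer days. After a confirming run, each entry will give the heading response and its photoperiod, since very long days can replace cold in northern timothy and I have not excluded that here.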